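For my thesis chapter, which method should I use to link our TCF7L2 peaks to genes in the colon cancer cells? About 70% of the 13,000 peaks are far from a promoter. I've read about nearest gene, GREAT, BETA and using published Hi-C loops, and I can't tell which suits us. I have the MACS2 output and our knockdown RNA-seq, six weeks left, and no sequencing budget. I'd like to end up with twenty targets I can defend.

I'd use BETA, because it is the only one of the four that uses your knockdown data, then support the best candidates with published loops. Nearest gene often misassigns distal peaks, GREAT is designed for functional enrichment, and Hi-C alone misses many enhancer contacts.

1. In week one, put everything on the same genome build, remove blacklisted peaks and keep those that reproduce, if you have replicates. Then keep peaks overlapping public DNase or ATAC regions from your line or a close relative, since distal peaks in closed chromatin can be false despite a good FDR and add spurious targets. Check that the TCF/LEF motif is enriched at the summits. If it is just as common in the dropped peaks, reconsider the map or the filter. Export the full differential expression table, including unchanged genes.

2. In week two, run BETA basic with its default 100 kb window and an expression FDR of 0.05. Raise the peak limit, which defaults to 10,000. Examine up and down genes separately, since TCF7L2 can activate or repress.

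3. In week three, add public H3K27ac and loops or ABC enhancer predictions from your line or its closest match. HCT116 is particularly well covered. These can also recover responsive genes beyond your window.

4. In week four, rerun BETA at 50 and 250 kb and favour genes that stay near the top. Choose your twenty by rules written beforehand: a significant knockdown response, a convincing peak with a motif, and either promoter binding or a supported enhancer link. Recovering AXIN2, MYC or other known Wnt targets is a useful check.

5. Keep the last two weeks for writing, with a browser view and an evidence summary for each gene. If you have spare reagents, RT-qPCR after an independent siRNA helps exclude off-target effects.

The original BETA needs Python 2, so give it its own conda environment. If it won't run, intersect responsive genes with peaks within 100 kb and apply the same rules. If the knockdown changed few genes, lean more on ABC links.

Call the twenty "high-confidence candidate direct targets", since proving each link would require perturbing the site.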